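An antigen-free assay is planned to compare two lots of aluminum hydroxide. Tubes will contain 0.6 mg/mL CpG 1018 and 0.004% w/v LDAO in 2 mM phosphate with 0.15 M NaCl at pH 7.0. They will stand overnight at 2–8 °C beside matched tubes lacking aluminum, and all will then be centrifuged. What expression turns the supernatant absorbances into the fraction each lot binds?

Start from conservation of mass: added CpG equals dissolved CpG plus adsorbed CpG plus any lost in other ways.

The last term matters at 0.05% LDAO, which strips CpG 1018 from neutral saline without aluminum or a visible precipitate. Outcomes there vary among laboratories, so anyone using that much should compare aluminum-free recovery with and without detergent in their own buffer, and use less if they can.

This assay has 0.004% LDAO and no antigen. In this buffer, CpG alone at 0.6 mg/mL is fully recovered after a refrigerated night, so the extra term drops out and the matched control represents everything added.

Within the linear range, blank-corrected absorbance at 260 nm is proportional to dissolved CpG. At equal dilution, A(sample)/A(control) is therefore the free fraction, which gives:

Fraction bound = 1 − A(sample)/A(control).

Multiplying by 0.6 mg/mL gives the amount bound per milliliter of mixture. Run the assay as planned, average the replicates, and compare the two lots with this expression.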